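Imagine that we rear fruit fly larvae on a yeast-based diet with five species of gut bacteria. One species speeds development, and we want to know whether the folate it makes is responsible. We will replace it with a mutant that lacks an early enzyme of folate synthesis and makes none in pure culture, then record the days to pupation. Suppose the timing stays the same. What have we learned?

We have left the question open. The later enzymes remain, and food or neighbors might supply an intermediate. One Pseudomonas strain lacking the regulator GacA makes its antibiotic from a supplied intermediate on agar despite an early deletion. Whether anything similar happens in flies needs testing. So delete a later reaction in frame, in the same background, and compare all three strains in larvae. Also feed them the intermediate in culture, with solvent and intermediate-only controls, measuring folate and activity. Call this bacterium's folate probably dispensable only if neither deletion delays pupation.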